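In Drosophila larval fillets, fixing before adding the primary antibody can leave the surface protein Basigin undetectable in the epidermis while sensory neurons and neuromuscular junctions still stain. Using those structures as positive controls then makes the epidermis look truly negative. In general, staining in one cell type does not prove that a protein is detectable in another.

This is a qualitative observation with one rat anti-Basigin antibody and paraformaldehyde fixation. Applied before fixation, the same antibody gives signal at epidermal cell borders and along dendrite segments that overlap the septate junction marker Coracle.

The cause is unknown. Fixation may mask the epitope, or live incubation may cluster sparse protein until it is visible. Independent GFP protein traps give a similar pattern, which argues against a wholly spurious signal, though the live stain's specificity isn't established.

For epidermal Basigin with this antibody, stain live:

1. Cover unfixed fillets with primary antibody at 1:100 for 15 minutes at room temperature. Leave out detergent to keep membranes intact.
2. Rinse three times in PBS at 3-minute intervals.
3. Fix immediately in 4% paraformaldehyde. A standard fixation for fillets is 18 minutes at room temperature.
4. Permeabilize, then continue with counterstains and secondary antibodies.

For permeabilization, Tween-20 is workable and is reported to be required in place of Triton X-100 for this antibody, though its advantage isn't established. Try 0.3% as a starting guess. Tween-20 alone does not recover epidermal signal in fixed-first tissue.

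Live staining misses intracellular pools, and neither its benefit nor the detergent preference should be assumed for other antibodies or tissues. For those, run a comparison if the epitope is extracellular and a negative result matters or conflicts with other evidence.

Stain sibling samples live and fixed-first, matching dilution, detergent and imaging, with no-primary controls. Score the cells in question. If fixing first works, keep it. If only live staining works, adopt it once knockdown in those cells reduces the signal. If neither works, try the other detergent and a reporter or second antibody before declaring the protein absent.

Fixing first works for Basigin in sensory neurons and at neuromuscular junctions, which are valid positive controls for that purpose. It also appears adequate for detecting GFP-tagged or overexpressed FLAG-tagged Basigin in the epidermis with antibodies to the tags, and it is the right order for intracellular epitopes. Stain live when you need epidermal Basigin with the rat antibody, and otherwise fix first unless your comparison favors live staining.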